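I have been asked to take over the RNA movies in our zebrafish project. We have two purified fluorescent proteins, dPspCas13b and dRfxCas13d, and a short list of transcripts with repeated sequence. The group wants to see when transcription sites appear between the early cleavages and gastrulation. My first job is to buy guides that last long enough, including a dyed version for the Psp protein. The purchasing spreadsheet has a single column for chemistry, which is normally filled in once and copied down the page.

I should put every modification on the free spacer end and keep each direct repeat native. That means the 5′ end for PspCas13b, whose guide runs spacer then repeat, and the 3′ end for RfxCas13d, whose guide runs repeat then spacer. Copying one specification down the page would modify the repeat for at least one protein. The protein has to recognize that repeat, and a Cy3 on it can wipe out dPspCas13b labeling. Poor folding or recognition is the presumed reason. At the spacer end, a dye alone can give better contrast than bare RNA.

My Psp rows will therefore read 5′-Cy3-spacer-repeat-3′-OH, with a note that the repeat carries nothing. Where I need no color, 2′-O-methyl phosphorothioate (MS) on the three outermost spacer nucleotides is enough. My Rfx rows get MS on the last three nucleotides at the 3′ end.

For the dyed guide I will request standard support, Cy3 as the final phosphoramidite and gentle deprotection, or else NHS ester labeling of a 5′ amino linker. Everything gets HPLC purified.

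At the bench, I will premix roughly 5.6 µM dPspCas13b and 8.4 µM guide, then deliver about 1 nL per one-cell embryo. Any reporter plasmid goes in at 50 ng/µL. I will tune the doses by signal-to-noise, trying threefold less guide. The proteins need separate titrations, since more Psp tends to add background while more Rfx can help.

Every design needs unmodified and non-targeting companions, and single-molecule FISH to verify the spots. I will score nuclei in the protein channel and ignore the big nucleolar clumps. Cy3 only tells me that the guide arrived, even when it forms cytoplasmic dots.

I should not claim that all repeat chemistry is fatal, because little has been tested. I simply do not need it for this time window. A nonrepetitive target would need its own pilot.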